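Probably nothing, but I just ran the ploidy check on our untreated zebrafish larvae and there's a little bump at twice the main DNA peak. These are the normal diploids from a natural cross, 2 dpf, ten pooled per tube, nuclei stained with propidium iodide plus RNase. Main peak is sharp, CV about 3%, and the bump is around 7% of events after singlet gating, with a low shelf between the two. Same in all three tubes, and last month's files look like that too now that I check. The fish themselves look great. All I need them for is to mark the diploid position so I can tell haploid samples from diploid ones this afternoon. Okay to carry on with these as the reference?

Yes, carry on. The bump is the expected G2/M population and the shelf is cells in S phase, both normal in growing 2 dpf larvae. A 3% CV is plenty good enough.

1. Use the main peak as your diploid position, placing it on a linear scale with the threshold low enough to capture nuclei at half that value.
2. Keep staining, approximate nuclei concentration and settings the same across tubes, and rerun the reference at the end to check for drift.
3. Call each sample by its lowest major peak. Haploids will sit at half the diploid value, and their own G2/M bump will land on the diploid position, so a small peak there doesn't by itself mean diploid cells.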